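A FLAG tag is only eight amino acids long, yet it can stop the enzyme ProcM from closing a ring in the peptide that carries it, possibly through its dense charge. Another enzyme tolerates the same tag. Something added purely for detection has become part of the molecule under test, and passing one test doesn't clear it for the next.

That brings me to your plan.

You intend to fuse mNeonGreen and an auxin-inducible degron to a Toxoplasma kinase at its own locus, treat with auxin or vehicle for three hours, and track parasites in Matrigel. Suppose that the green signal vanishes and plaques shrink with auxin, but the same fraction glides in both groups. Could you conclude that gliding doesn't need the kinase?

Both groups carry the attachment, so neither shows you the native protein. An appendage can hinder a molecule's contacts, and a demanding task may fail while easier ones survive. Your fusion corresponds to the tagged peptide, and your two assays to the two enzymes. If gliding needs nearly full activity, the vehicle group may already be a knockdown, and you would dismiss a kinase that matters.

So no, you couldn't. A fluorescent degron can erase the gliding difference although depletion works and plaques respond. The likely culprit here is size rather than charge, so build the line with only a linker, a minimal degron and HA. Enrich with a separately expressed drug marker, genotype clones, and confirm depletion by HA immunoblot. Since small tags can also do harm, run the untagged parent alongside, with and without auxin, in three biological replicates. Interpret the auxin effect once the vehicle group glides like the parent.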